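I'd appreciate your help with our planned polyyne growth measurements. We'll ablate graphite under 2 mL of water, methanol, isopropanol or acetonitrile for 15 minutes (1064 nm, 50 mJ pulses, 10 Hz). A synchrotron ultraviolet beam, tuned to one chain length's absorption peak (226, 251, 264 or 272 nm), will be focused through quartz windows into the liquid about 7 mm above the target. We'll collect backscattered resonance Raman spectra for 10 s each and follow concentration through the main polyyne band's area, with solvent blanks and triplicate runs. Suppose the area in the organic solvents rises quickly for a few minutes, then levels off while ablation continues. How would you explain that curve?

Let's trace what sets the band area. It depends on polyyne concentration, but also on how much ultraviolet reaches the focus and how much scattered light gets back out. We have tuned the beam to a strong absorption of the very product that is accumulating, and other chains and carbon byproducts absorb along both paths.

Is that loss large enough to matter? Polyyne absorption coefficients are roughly 100,000 per molar per centimetre or more, so just 10 micromolar gives an absorbance of about one per centimetre. A few millimetres in and back out could then cost half the signal or more. We are delivering 450 J into only 2 mL, so such concentrations are quite plausible. Once absorption dominates, adding polyyne shortens the depth we can see, and the area flattens or even falls. We would therefore get this curve even with perfectly steady production. Solvent blanks lack the absorbers, and triplicates would repeat the distortion.

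Could growth really slow as well? Ablation and ultraviolet light can destroy chains, and particles can shield the target, so it could. But we cannot infer a balance between formation and destruction from the raw area. The solvent's Raman bands help separate these effects: its concentration is constant, so its bands should fade as the liquid becomes more opaque.

Our likeliest explanation is real early growth followed by a plateau caused largely by self-absorption, with concentration probably still rising. We should divide the polyyne area by a nearby solvent band in each spectrum, taking care over overlap with acetonitrile's nitrile band. Because the two scattered wavelengths are absorbed somewhat differently, we should calibrate that ratio with dilutions of the ablated liquid at each excitation wavelength, and check timed samples by HPLC. Only a plateau that survives those corrections would show that growth has actually saturated.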